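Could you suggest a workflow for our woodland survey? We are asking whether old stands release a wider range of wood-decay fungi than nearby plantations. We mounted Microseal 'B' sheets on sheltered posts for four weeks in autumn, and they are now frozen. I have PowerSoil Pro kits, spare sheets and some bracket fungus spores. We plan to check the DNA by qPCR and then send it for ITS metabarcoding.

Most people would start by soaking off the spores in acetone or ethanol, drying the liquid and extracting what is left. That can leave nothing amplifiable, so please bead-beat pieces of the sheets directly. Your adhesive tolerates this, and yields should roughly match those from pipetted spores.

1. Practise on spares, since recovery has been checked for few fungi. Dry tenfold dilutions of your bracket spores on film overnight, and prepare equal aliquots without film, plus clean-film and reagent blanks.
2. Curl each 3 × 1 cm piece edge to edge, keeping the glue accessible, and drop it into a kit bead tube with 800 µL of lysis buffer.
3. Give it three 45-second bursts at 4.5 m/s, 15 seconds apart. Ice it, repeat the bursts and ice it again.
4. Complete the purification, collecting about 36 µL.
5. Divide qPCR copies from spiked film by copies from the matching aliquots. If the result is close to one, proceed with the woodland sheets, taking several pieces from each to cover uneven deposition.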